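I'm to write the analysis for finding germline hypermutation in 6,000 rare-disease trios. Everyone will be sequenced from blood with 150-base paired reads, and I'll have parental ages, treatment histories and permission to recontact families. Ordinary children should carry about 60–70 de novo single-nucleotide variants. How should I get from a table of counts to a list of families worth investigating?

The whole table rests on negative evidence: I failed to find something in a sample taken to represent its source. That inference breaks if the sample once had it and lost it. Since physical losses remove neighbouring things together, the resulting errors should arrive in a block.

The vulnerable samples are the parents'. A blood clone with a deletion can all but erase the haplotype a child inherited, while the remaining copy provides enough depth to pass. That child could top my list with a thousand calls, and I'd be questioning the family about chemotherapy for no reason. Phasing wouldn't warn me, as the calls would point to one parent.

So I must exclude somatic deletion in parental blood before inferring any germline rate. I'll flag outliers with a negative binomial regression on both ages, at P < 0.05/6,000, and plot their calls by position, since no count cleanly separates artifact from biology. For each regional cluster, I'll look for one parent with both lost heterozygosity and occasional alternate reads, requesting another tissue if it's ambiguous. I'll mask the region and see whether the rest fits the ages. Then I'll drop artifactual and poor-quality trios, refit to uncover any hidden outliers, and investigate only genome-wide excesses.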